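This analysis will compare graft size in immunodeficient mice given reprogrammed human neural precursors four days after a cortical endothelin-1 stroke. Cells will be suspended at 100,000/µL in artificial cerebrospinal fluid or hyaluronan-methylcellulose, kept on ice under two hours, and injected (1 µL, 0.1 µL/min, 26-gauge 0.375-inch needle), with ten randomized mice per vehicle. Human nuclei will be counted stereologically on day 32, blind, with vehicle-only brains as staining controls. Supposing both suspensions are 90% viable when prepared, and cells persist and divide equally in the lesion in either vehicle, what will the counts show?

Since we're assuming equal persistence and division, the counts can differ systematically only if one vehicle leaves more live cells in the brain. We start with about 90,000 live cells per injection, so let's follow them in.

Could the needle shear them, especially in gel? With a bore of roughly 0.13 to 0.26 mm, 0.1 µL/min gives a wall shear rate of roughly 1 to 10 per second. Even if we make the gel a thousand times more viscous than water, we get only about 1 to 10 pascals. That is mild for suspended cells, and the bore is ten or more cells wide. We'd need much faster injection to expect substantial killing.

Could we lose dose through settling or backflow? Cells settle faster in artificial cerebrospinal fluid, and gel may resist reflux better. But we're delivering just 1 µL over ten minutes, which limits backflow. With ordinary resuspension before loading and a pause before withdrawal, any imbalance should be small beside the variation between grafts.

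So we should expect similar numbers of human nuclei in both groups on day 32, with scatter between mice and essentially none in the vehicle-only brains. The absolute count will depend on survival and division, but neither vehicle should show a clear advantage.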